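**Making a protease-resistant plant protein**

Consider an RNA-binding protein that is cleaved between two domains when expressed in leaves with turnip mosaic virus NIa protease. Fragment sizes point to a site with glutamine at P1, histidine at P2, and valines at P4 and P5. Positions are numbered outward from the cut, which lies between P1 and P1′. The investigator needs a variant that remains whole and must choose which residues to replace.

Replacing only the glutamine with alanine may leave this protein cleavable. The enzyme strongly prefers valine at P4 and a small residue at P1′, yet occasionally accepts unusual residues at P1 and P2. The new alanine can probably act as P1′ for a cut one residue upstream, anchored by the P5 valine. The essential precaution is therefore to examine the mutant sequence for new sites.

1. Write out the proposed mutant from about P8 to P3′. Slide the cut one and two residues in each direction. In the register one residue upstream, the old P5, P2 and P1 become P4, P1 and P1′, respectively.
2. Flag every register with valine at P4 and alanine, serine, glycine or threonine at P1′, whether or not P1 is glutamine. A favored P6, such as asparagine, or a basic P2 strengthens the suspicion.
3. If the upstream register is flagged, as it is here, change both P2 and P1 to alanine and rescan. This also replaces the histidine after which the shifted cut would fall. Where nothing is flagged, begin with the single substitution.
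4. Tag both ends, since one fragment may barely accumulate. Test the wild type and both mutants together against active and inactive protease.
5. Score resistance by the absence of fragments. Expect the single mutant at a flagged site to give products, possibly with more full-length protein left over. Separately expressed fragments make useful size markers, but detecting a one-residue shift requires terminal sequencing or mass spectrometry.

Support for this approach comes from one ectopically expressed protein, with the double mutation in a slightly longer isoform, and the shifted cut remains unmapped. Plum pox protease can also cut a single mutant, but resistance of the double mutant to it is not established. Changing P2 alone or placing proline at P1′ is untested. Enzymes with other preferences, such as tobacco etch virus protease, require their own scanning rules.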